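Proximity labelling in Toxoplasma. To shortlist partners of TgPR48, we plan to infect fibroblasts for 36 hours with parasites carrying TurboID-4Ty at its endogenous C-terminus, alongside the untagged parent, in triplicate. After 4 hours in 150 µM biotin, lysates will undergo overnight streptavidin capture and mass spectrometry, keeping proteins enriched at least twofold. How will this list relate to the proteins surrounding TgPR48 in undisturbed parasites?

From its synthesis onward, each TgPR48 molecule carries an enzyme of about 35 kDa. This could mask a targeting signal or binding surface and move it among the wrong neighbours. To spoil the list, however, a substantial share would have to be misplaced. Expression from the endogenous locus avoids overproduction, C-terminal fusions are commonly tolerated in Toxoplasma, and nothing given suggests a critical C-terminal signal. Mislocalisation is therefore possible but unlikely, and Ty staining with a check for normal growth would reveal a gross problem.

For the first 36 hours, the parasites divide inside their vacuoles, with some low-level labelling from biotin already in the culture. Added biotin then accelerates labelling within roughly 10 nm of the enzyme. Biotin at 150 µM is well tolerated, and the parent receives it too. At 40 hours, heavily infected cultures could be starting to egress, but with a suitable inoculum most parasites will still be intracellular and replicating. Once attached, the label is covalent, so complexes that separate during lysis and overnight capture do not erase the record.

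During those four hours, roughly half a division cycle, TgPR48 also moves and meets proteins by chance. Comparison with the parent removes bead binders and naturally biotinylated proteins, but it does not remove abundant bystanders labelled by TurboID. This broadens the list, which is acceptable for a shortlist.

The list should therefore be a reasonable, time-averaged picture of the normal neighbourhood of TgPR48. It should contain the bait, accessible members of its phosphatase complex, transient contacts and some bystanders from the same compartment, while missing partners with few exposed lysines. The plan suits its purpose, with direct binding left to be established for individual candidates.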